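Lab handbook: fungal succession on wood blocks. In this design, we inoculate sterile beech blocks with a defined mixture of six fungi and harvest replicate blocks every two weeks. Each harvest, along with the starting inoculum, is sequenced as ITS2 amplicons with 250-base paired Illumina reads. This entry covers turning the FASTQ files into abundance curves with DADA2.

A hasty curve can show a thriving fungus as extinct. Some taxa's reads collapse in quality midway, then fail filtering or merging, which inflates their competitors.

1. Remove primers and read-through, and plot both directions for every block, because pooled plots hide affected harvests.
2. Run paired-end Trimmomatic with SLIDINGWINDOW:5:20 on every library before filtering, keeping intact pairs. This is the essential step, because it removes each bad tail while saving the good beginning.
3. Apply filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, since no fixed cut suits all ITS2 lengths. Learn errors from these reads, denoise and merge.
4. Divide merged by raw counts, since falling retention can signal an affected fungus taking over.
5. Rerun without window trimming and compare genus counts and proportions to see who was recovered.
6. Confirm that all six fungi appear in the inoculum, because these settings have had limited testing. If long amplicons vanish, trim more gently, since mates need 12 overlapping bases.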